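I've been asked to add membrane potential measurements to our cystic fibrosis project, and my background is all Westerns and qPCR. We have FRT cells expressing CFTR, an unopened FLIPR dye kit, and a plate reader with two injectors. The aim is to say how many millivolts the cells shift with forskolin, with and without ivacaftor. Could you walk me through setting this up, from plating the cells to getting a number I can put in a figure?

The dye reports relative fluorescence, so you'll need standards to estimate millivolts.

- Seed 50,000 cells per well in black, clear-bottom 96-well plates and grow to confluence.
- Load dye for 30 minutes at 37°C in low-chloride (gluconate) buffer, so opening CFTR depolarises cells. Don't wash.
- Bottom-read at 530/565 nm. After baseline, inject 10 µM forskolin with or without 1 µM ivacaftor and read for ten minutes. Include DMSO and 10 µM CFTRinh-172 controls. For wild-type CFTR, use submaximal forskolin.
- Calibrate spare wells with 5 µM gramicidin, replacing sodium with NMDG. Voltage is roughly 61 × log10(external sodium plus potassium/150 mM). Potassium steps alone can overestimate shifts unless potassium dominates the potential.
- Convert baseline and plateau fluorescence, subtract, and plot three independent days. Doubled background-subtracted fluorescence is roughly 25 to 30 mV for blue dye at room temperature, though your setup may differ.

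Ivacaftor sticks to tubing, so pipette it by hand. If exact millivolts matter, confirm by patch clamp.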